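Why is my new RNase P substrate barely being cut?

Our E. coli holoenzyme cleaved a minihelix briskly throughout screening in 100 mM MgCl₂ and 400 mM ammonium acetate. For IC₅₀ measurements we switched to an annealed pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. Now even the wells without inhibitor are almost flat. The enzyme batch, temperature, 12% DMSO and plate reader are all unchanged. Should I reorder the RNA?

Suspect the DMSO before the RNA. A level that is harmless with a minihelix and abundant ions can strongly inhibit cleavage of a more native substrate at lower magnesium and salt, where the ceiling may be nearer 2% than 30%. The mechanism is unsettled, but the check is easy. Run the mimic without DMSO alongside 0.5, 1, 2, 5 and 12%. If cleavage returns, stay at a level that preserves the solvent-free initial rate. For higher doses, try fresh compound in PEG 200 at 10% final, testing both solubility and enzyme activity.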